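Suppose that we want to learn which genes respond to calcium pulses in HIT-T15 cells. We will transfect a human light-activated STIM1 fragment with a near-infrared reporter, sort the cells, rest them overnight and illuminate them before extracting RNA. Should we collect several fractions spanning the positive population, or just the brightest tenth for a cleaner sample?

Sorting enriches the introduced protein without selecting for the cellular machinery on which it acts. In any such arrangement, the richest cells may also be the worst proportioned.

This fragment acts on resident Orai channels. Almost every expressing HEK293T cell responds, but in HIT-T15 calcium responses shrink as expression climbs, probably through an imbalance with Orai. The brightest tenth would therefore receive a weak stimulus, and calcium-sensitive genes could be scored as unresponsive.

Collect several fractions, including the barely positive one. Test an aliquot of each with a red calcium indicator, comparing baselines and (F − F0)/F0 near 100 seconds, and use the fraction that combines a quiet baseline with a strong rise. Expect it to be dim. If it yields too little RNA, express human Orai1 from the same transcript as the fragment. This largely frees the response from expression level, so fractions can be pooled once the bright ones pass the same test.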